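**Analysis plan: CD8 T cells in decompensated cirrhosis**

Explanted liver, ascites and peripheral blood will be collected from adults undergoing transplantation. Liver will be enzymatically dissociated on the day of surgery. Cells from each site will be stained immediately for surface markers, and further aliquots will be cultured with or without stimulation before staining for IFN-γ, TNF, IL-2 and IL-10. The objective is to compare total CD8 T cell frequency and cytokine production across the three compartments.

**Population definition.** The primary population will include CD8 T cells regardless of CD14 staining. Tissue CD8 T cells can bear CD14, apparently through myeloid contact, and this subset is especially active in producing cytokines. A conventional CD14 dump might remove around a tenth of liver CD8 cells, almost half in some donors, and about a quarter in ascites, while barely affecting blood. It would thus distort our main comparison.

**Staining.** CD14 will occupy a dedicated channel with minimal spillover spread, using an Fc-silenced recombinant antibody after Fc blocking. The dump will contain only CD19 and CD66b. HLA-DR, CD36, TLR2 and TLR4 will not serve as exclusion markers because the subset also carries them.

**Gating.** The order will be lymphocyte scatter, strict singlets, viable, CD45-positive, dump-negative, CD3-positive and CD8-positive CD4-negative. CD56-positive T cells will remain included. CD14 will be assessed last, against a fluorescence-minus-one control.

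**Verification.** To exclude T cell–monocyte doublets, we will require comparable size, CD45 and T-cell receptor staining in both subsets, supported by imaging cytometry where available. Blood is expected to contain very few positive cells.

**Calculations.** The CD14-positive fraction, f, will come from the immediate stain, since myeloid cells or bacterial products can raise it during culture. For each cytokine, p and q will denote the responding proportions of CD14-positive and CD14-negative cells. We will report both subsets and the total, fp + (1 − f)q. The cost of a dump will be tabulated per sample as f for cells and f(p − q) for response. Unstimulated values will be shown separately to preserve constitutive production.

**Uncertainty.** Prevalence differs among laboratories for unknown reasons, and some acquisition during processing is possible. We will therefore establish f locally and list it alongside donor age, dissociation method and any freezing.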